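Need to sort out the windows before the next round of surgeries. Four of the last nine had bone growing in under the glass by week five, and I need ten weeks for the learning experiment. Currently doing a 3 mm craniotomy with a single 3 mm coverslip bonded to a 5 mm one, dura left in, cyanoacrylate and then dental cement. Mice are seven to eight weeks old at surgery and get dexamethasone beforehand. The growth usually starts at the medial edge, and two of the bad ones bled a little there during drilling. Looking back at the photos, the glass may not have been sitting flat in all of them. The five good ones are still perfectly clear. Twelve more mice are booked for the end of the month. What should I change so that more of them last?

I'd switch to a thicker plug, with two 3 mm coverslips bonded to the 5 mm one, and make sure it sits flat. A single coverslip can leave a gap above the dura, especially when tilted, and bone grows into that space.

- Use number 1 glass and UV optical adhesive, giving a plug about 0.3 mm deep, and keep the craniotomy a snug fit.
- Thin the surrounding skull, particularly any high spots, so the top glass seats evenly. Hold it down gently while gluing, easing off if vessels blanch.
- Reduce medial bleeding, which probably encourages regrowth. Drill in short bursts with cool saline, wait for complete haemostasis with wet gelatin sponge, and rinse away blood and bone dust. If your target allows, shift about 0.5 mm away from the midline.
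- Use mice aged 10 to 12 weeks if the booking allows, since younger skulls regrow more readily.

Keep the dura and dexamethasone as they are. Try the plug on a cadaver first, and use three small coverslips only if a gap remains.

Photograph the windows weekly and choose fields near the centre. If bone still encroaches, you can often remove it and replace the glass, protocol permitting, but budget for losing two or three of the twelve.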